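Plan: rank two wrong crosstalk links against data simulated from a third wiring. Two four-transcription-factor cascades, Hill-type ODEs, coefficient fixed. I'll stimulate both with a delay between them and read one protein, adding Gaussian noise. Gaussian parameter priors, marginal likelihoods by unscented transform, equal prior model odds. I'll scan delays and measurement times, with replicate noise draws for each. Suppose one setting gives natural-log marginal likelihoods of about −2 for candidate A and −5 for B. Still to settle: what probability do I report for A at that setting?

With equal prior odds, the posterior odds equal the Bayes factor. The log difference is 3, so the odds are e³, or about 20 to 1, and the probability of A is 1/(1 + e⁻³), or about 0.95.

This number responds only to how much predictive density each candidate places on the observed protein value. The unscented transform could distort those densities, because Hill functions can turn Gaussian parameter priors into skewed outputs. Reversing the winner would require a net error of three log units in B's favour. An error of one unit either way would give probabilities of about 0.88 to 0.98, leaving the preference intact. A twentyfold error is possible with very broad priors spanning a sharp switch, but nothing stated indicates that regime, and the added Gaussian noise smooths both predictions. Approximation error is therefore more likely to move the figure than the ranking. Direct Monte Carlo averaging of the likelihood over the priors would be an inexpensive check on its precision.

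The same signal also appears when the correct wiring is absent, as it is here by design. The two probabilities must sum to one, so A can score highly simply by missing the data less badly than B. Another delay or measurement time may expose A's defects and favour B. This does not invalidate the calculation, since the aim is to rank two wrong models, and the scan will reveal such dependence.

The probability to report is about 0.95 for A, against 0.05 for B, conditional on these two candidates, their priors, the unscented approximation and the data at that setting. It expresses relative support there, and should not be described as the probability that A is the true wiring or that it wins at other settings.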